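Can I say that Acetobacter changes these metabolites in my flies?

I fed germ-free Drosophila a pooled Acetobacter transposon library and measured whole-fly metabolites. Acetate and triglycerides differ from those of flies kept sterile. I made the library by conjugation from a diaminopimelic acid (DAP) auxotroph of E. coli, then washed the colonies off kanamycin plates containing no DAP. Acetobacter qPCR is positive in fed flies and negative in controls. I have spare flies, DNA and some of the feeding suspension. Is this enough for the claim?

Not yet, because nothing you have measured would detect your donor. It carries the kanamycin resistance transposon, so DAP starvation was the only barrier, and any survivors were washed into your pool. They could alter acetate directly or affect the flies' metabolism. I cannot tell you how likely they are to persist in flies, but you can check.

Plate the feeding suspension with and without DAP under conditions that exclude Acetobacter. Anaerobic incubation on LB with glucose should work, but verify this with both parent strains. Colonies only on DAP suggest surviving donor. Colonies without it suggest escape from auxotrophy or some other contaminant.

Test the flies even if the suspension looks clean. Use shotgun profiling or E. coli qPCR on your DNA, including sterile flies, extraction blanks and a sample spiked with donor. Back up positives with donor-specific markers and culture, as flies can swallow dead cells.

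If you find only Acetobacter, make your claim and state the detection limit. If you find donor, report both organisms, clean the library with a second, independent counterselection, recheck its purity and diversity, and repeat the key measurements.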